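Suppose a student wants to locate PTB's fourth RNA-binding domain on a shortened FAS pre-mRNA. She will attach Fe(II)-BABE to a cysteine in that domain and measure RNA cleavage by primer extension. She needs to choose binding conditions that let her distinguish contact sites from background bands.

Why shouldn't she test only purified components?

PTB also cuts FAS specifically in dilute nuclear extract, reportedly more clearly, although that gain is poorly documented and unexplained.

What should she compare?

She should probe with and without 9% HeLa nuclear extract plus 1 mM ATP and 20 mM creatine phosphate, keeping RNA and conjugate concentrations equal. Each normalized band is divided by its own condition's mock-conjugated, cysteine-free control.

Which condition should she keep?

She should keep extract if the same cuts stand out reproducibly better, and purified components otherwise.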